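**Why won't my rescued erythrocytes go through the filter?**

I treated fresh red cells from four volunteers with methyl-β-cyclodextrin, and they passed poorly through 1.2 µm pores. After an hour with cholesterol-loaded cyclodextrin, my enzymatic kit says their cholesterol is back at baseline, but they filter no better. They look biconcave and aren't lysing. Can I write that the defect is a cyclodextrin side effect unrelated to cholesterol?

**Best answer:** Not yet. Cholesterol content can recover completely while the cholesterol-enriched domains at the cell rim remain missing, and your kit cannot see that.

Label live untreated, depleted and rescued cells from each volunteer with the cholesterol probe mCherry-D4 (0.55 µM, 25 minutes, 20 °C). Wash, image immediately by confocal microscopy, and count rim and central domains separately. Call the rescue complete only if content, domain number and the share at the rim all match untreated cells. If rim domains are absent, cholesterol remains a possible explanation, although their causal role is unproven.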